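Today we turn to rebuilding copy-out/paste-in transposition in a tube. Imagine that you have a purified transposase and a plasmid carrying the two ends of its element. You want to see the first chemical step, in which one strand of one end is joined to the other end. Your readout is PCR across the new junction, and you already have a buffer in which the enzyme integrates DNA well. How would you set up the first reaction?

Most of you would use the plasmid as purified, which means supercoiled. That can make a working enzyme look dead. The same transposase can favor supercoiled DNA as an integration target yet give detectable end joining only on linear donor. So cut the donor once in its backbone before the enzyme goes in, sparing both ends and their flanks. Cutting afterward is too late. Make that your main reaction, and run equal supercoiled donor beside it. Keep that comparison, because the evidence comes from a single enzyme and yours may differ.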